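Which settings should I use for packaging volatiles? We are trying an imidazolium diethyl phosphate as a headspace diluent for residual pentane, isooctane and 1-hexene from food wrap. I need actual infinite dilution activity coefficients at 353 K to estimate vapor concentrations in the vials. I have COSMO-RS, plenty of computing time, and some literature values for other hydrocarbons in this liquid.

Begin with BP-SVP-AM1, even though you can afford more. It tends to underestimate hydrocarbons in diethyl phosphates, but by less than BP-TZVP does, while BP-TZVPD-FINE can give ten times the true alkane value. FINE becomes the first choice for alcohols, ketones and ethers. Published experience is uneven, and for imidazolium this ordering is only a starting assumption. Check it by predicting your literature values at all three levels on the ion-pair basis. For each solute family, use whichever minimizes the root mean square of ln(predicted/measured), and allow for twofold error.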